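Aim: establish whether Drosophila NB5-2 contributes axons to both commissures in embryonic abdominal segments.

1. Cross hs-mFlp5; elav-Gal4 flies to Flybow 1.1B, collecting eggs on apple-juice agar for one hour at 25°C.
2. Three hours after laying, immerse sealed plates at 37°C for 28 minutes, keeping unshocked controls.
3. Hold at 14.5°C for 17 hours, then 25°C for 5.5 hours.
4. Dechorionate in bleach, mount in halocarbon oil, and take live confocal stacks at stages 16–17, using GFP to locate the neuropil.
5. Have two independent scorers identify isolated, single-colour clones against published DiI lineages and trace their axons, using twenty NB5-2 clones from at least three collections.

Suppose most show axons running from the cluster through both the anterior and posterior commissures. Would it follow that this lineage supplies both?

Let's follow one future neuroblast from the heat shock onward. The embryo is three to four hours old, so NB5-2, an early delaminating cell, is still in the neuroectoderm or just leaving it. Recombinase appears around its first divisions, and any colour switch is inherited, becoming visible once elav-Gal4 drives expression. If the enzyme lingers and acts later, we label only part of the lineage or split it between colours. That could hide a projection, but it would not create an extra one.

Next the embryo sits in the cold. As a rough estimate, seventeen hours at 14.5°C equals six hours at 25°C, giving a developmental age of about fifteen or sixteen hours at imaging. That fits stage 16, when the commissures are well separated and the fluorophores have had time to mature. Heat or cold could misroute occasional axons, but the GFP neuropil would reveal gross defects, and a consistent route through orderly commissures is an unlikely stress response. Brief bleaching leaves the vitelline membrane intact, and halocarbon oil admits oxygen, so the embryo should remain healthy on the slide.

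The more serious possibility is that two neighbouring lineages acquire the same colour and each supplies one commissure. However, we are selecting isolated clones and tracing axons from the cluster itself, and a merged pair would usually look too large. Chance pairings are unlikely to explain most of twenty clones, while unshocked controls reveal background switching. Matching to DiI lineages could be circular if commissure choice were the only identifier, but those descriptions also give position, cluster size and other projections.

So yes, I am fairly confident it would follow that NB5-2 supplies both commissures in these abdominal segments, with a small residual risk of mistaken identity. The conclusion concerns the lineage as a whole, and does not require any single neuron to use both routes. I would go ahead as planned.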